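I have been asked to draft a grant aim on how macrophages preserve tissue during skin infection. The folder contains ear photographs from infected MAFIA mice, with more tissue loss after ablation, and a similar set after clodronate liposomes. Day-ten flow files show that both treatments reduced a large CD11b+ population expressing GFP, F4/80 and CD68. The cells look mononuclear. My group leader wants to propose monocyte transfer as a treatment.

Transferring monocytes makes sense only if the protective cells belong to that lineage, and nothing here establishes it. Late in skin infection, Ly6G+ cells can dominate while displaying this whole profile. They probably are not monocyte-derived, and they can themselves limit tissue loss. Agreement between the depletions does not help me, since either can remove around three quarters or more of local CD11b+ cells.

My priority is to repeat the staining with Ly6C and Ly6G clone 1A8. I will gate CD11b+ singlets lacking CD19, CD90 and NK1.1, then count Ly6C+Ly6G− and Ly6C+Ly6G+ cells with and without each depletion. Separate CX3CR1-GFP mice will help me judge origin.

Next I need to compare tissue loss under anti-Ly6G and isotype treatment. If anti-Ly6G reproduces the damage, we may be proposing to transfer the wrong cell. If Ly6G+ cells are scarce throughout, this objection disappears, which is possible given how few models have been characterized.

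Meanwhile, my draft will attribute protection to "CD11b+ myeloid cells" and make the transfer conditional.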